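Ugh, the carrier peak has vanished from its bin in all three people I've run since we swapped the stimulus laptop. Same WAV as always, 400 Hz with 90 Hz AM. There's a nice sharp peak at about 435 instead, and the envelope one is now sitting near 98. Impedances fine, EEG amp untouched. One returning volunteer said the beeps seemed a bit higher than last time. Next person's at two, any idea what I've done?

It's almost certainly a sample rate mismatch, with your 44.1 kHz WAV being played at 48 kHz. That ratio is 1.088, which turns 400 Hz into 435.4 and 90 Hz into 98.0, just where your peaks are. It also raises the pitch by about a semitone and a half, so your volunteer was right.

Set the new laptop's output device to 44,100 Hz. On Windows that's in the playback device's advanced properties, and on a Mac it's in Audio MIDI Setup. If you use an external interface, check its control panel too. Make sure your presentation script opens the device at the file's rate, since it may be picking up the default, then restart the software. If the device only supports 48 kHz, resample a copy of the WAV or regenerate it at 48,000 Hz, and update any timings specified in samples.

Before two, play the stimulus through the actual experiment script and record the output, either by loopback or with a phone spectrum app at the earphone. You should see 400 Hz with sidebands at 310 and 490 Hz. Since the laptop is new, also turn off audio enhancements and check the sound level and trigger-to-sound delay. If you run short of time, put the old laptop back for this afternoon if you still have it.

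The three recordings can still be analysed at 435.4 and 98.0 Hz, with the window adjusted for a tone about 8 percent shorter. Those people heard a different stimulus, though, so flag their data and rerun them if you need to pool them with everyone else.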